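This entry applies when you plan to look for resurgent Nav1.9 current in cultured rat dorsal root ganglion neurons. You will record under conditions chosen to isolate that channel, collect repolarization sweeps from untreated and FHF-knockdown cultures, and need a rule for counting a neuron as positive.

Repolarized human Nav1.9 in HEK293 cells produces slow, sustained current regardless of FHFs, so a delayed maximum need not be resurgent. Check for that here with 1 s repolarizations in both cultures. A small subset of rat sensory neurons shows an early hump, though its FHF dependence is unsettled. If all traces return to baseline and remain there, score the usual peak after the tail. If either culture shows sustained current, count only early, decaying humps, measure them before the slow rise, and log the current after 990 ms separately without subtracting it.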